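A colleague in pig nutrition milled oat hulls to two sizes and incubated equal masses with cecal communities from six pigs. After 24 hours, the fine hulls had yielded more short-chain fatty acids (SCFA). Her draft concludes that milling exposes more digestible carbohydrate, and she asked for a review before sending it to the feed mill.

The conclusion needs another control. Even non-nutritive particles can modestly raise SCFA, and finer ones raise it more. Incubate the same communities with washed glass beads matching both hull sizes, at several masses from 0 to 500 mg per 2 mL. Give all these tubes the same glucose concentration, since starvation would hide the effect. It can appear even at 5% glucose. Within each pig, compare the fine-minus-coarse gaps for beads and hulls at similar surface area, treating the comparison as approximate. Findings differ between laboratories, so measure this before crediting carbohydrate alone.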